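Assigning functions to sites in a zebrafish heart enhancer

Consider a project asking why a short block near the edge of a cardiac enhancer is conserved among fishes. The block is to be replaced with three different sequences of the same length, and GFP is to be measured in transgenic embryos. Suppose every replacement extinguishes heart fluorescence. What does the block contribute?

Calling the block a required activator site could assign it a necessity it lacks. In the mouse Shh limb enhancer, substitutions at one site silence a reporter, while removing the entire end containing that site leaves appreciable expression. Whether a fish heart enhancer behaves similarly needs checking.

The decisive addition is removal of the block with its flanks. Make two truncations of different depths, and measure them beside the intact enhancer in zebrafish at the same stage. Results borrowed from another species or assay are no substitute.

If fluorescence survives, reverse the surrounding segment with and without a replacement, then repeat with other boundaries. Recovery, provided the unmutated reversal works, shows that silencing depends on arrangement. Before ruling out activation, especially when reversal achieves nothing, alter nearby sites individually and with the replacement, watching for stronger or restored fluorescence. Edit the chromosomal enhancer before declaring the block unnecessary for its gene.

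If truncation also reduces fluorescence, an activating role is supported, although neighboring sites are lost too. For now, leave the role unassigned and build the truncations.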